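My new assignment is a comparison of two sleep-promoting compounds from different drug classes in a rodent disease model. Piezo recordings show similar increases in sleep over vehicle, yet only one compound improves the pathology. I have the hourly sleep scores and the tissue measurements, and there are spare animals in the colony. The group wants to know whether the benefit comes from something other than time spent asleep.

Everything rests on whether those increases are really equal. The sensor infers sleep from a motionless body and even breathing, and sedation can produce both during wakefulness. If one compound does that more, its gain is inflated, however many animals we record.

So my first request is EEG/EMG alongside piezo in some spare animals, under vehicle and each compound, dosed exactly as before. If they cross over, I will balance the order and allow washout. I will score wake, NREM and REM by the hour, keeping light and dark phases apart.

For each treatment and phase, bias is piezo sleep minus EEG sleep, and true gain is piezo gain minus (drug bias − vehicle bias). The deciding test compares the compounds directly on EEG total and NREM sleep. If the confidence intervals exclude any substantial share of the gain, I can argue that duration alone is insufficient, though depth might differ. Otherwise, we retune the doses by EEG. Meanwhile, more true sleep, altered architecture and sleep-independent actions all stay on my list.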